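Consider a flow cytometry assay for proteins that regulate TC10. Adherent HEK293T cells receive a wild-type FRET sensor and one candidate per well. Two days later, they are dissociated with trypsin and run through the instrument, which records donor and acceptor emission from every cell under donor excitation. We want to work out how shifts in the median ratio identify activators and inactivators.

First move the inactivator tests to attached cells, using ratio imaging or a bottom-reading plate reader. The reason follows from how the signal forms.

Each cell contains a mixture of active and inactive sensor, so its background-corrected acceptor/donor ratio R lies roughly between those of the corresponding mutants. Using identically prepared mutants, define the starting position of sensor alone as

p = (R − R_inactive)/(R_active − R_inactive).

Call the denominator W. A GAP can lower the ratio by at most about pW, while a GEF can raise it by at most about (1 − p)W.

For overexpressed TC10 sensor in attached HEK293T cells, p is near one. Trypsinization brings it near zero. Hence the largest possible GAP effect almost vanishes before the sample reaches the laser, and collecting more events cannot bring it back. The same change opens nearly the whole range to GEFs, so keep the cytometer for those.

Measure p in each preparation, and require a known GAP to lower the attached signal before trusting negatives. The algebra is general, but the drop is established only for this sensor and line, and it may reflect lost adhesion or another effect of trypsin.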